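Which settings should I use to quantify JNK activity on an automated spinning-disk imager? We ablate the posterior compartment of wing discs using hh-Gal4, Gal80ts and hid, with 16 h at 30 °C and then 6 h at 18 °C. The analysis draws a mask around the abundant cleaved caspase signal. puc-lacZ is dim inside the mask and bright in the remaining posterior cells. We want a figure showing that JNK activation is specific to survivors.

Change the incubation before touching the imager. After so long a pulse, many masked cells are in late apoptosis, when the reporter is depleted, so dimness cannot show that JNK stayed off.

Accept less killing and heat for roughly 6 h. Keep a recovery period, since lacZ needs hours to appear. About 6 h at 18 °C should reveal it in dying cells too, but that is only an estimate for your driver. Collect discs at 0, 6, 12 and 24 h of recovery, with matched controls lacking hid, and quantify when signal inside the mask is clearest.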